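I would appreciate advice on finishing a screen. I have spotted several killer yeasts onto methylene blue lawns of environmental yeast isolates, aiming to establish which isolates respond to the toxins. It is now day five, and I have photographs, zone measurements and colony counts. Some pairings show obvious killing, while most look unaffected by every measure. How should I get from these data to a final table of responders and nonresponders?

Keep the plates, and look at the cells before calling anything a nonresponder. Clearing, blue staining and colony counts all report inhibition or death. A lawn can be negative on all three yet later develop a white, raised halo enriched in elongated cells.

1. Set up plates with a toxin-free control beside each producer, preferably its cured derivative. For a satellite-encoded toxin, grow the producer on rich medium with about 5 µM cycloheximide, then confirm loss of both the satellite double-stranded RNA and killing on a sensitive lawn. Chromosomal toxin genes cannot be cured.
2. Score clearing and staining around day five, then continue incubating. Halo timing is poorly established, so let a known halo-forming pair set the endpoint. Failing that, reading every two days for two weeks is a sensible but untested schedule.
3. Record white or raised rings separately at every reading. They are easily mistaken for heavy growth.
4. Suspend lawn cells from the ring, or beside the spot if there is none, in buffered saline. Also sample distant lawn and lawn beside the control. With a counting chamber and a fixed shape criterion, divide elongated cells by normal cells.
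5. Adjust each suspension to 1,000 cells/mL, plate 100 µL, and count colonies after three days. Divide the halo count by the distant-lawn count for relative viability.
6. Compare about ten independent replicates, using Welch's t-test if variances differ.

Give inhibition, death and shape their own columns, since halos can also accompany killing. Enter "no response detected" only when all three are absent after extended incubation with working controls. For now, your negatives are "no killing detected; morphology not assessed."

Nitrogen starvation, carbon source and temperature also affect elongation, so credit the toxin only if the matched control lacks the halo. Even then, curing shows satellite dependence without proving that toxin alone suffices. Evidence for these halos comes from very few pairings, so their frequency among your isolates cannot be predicted.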